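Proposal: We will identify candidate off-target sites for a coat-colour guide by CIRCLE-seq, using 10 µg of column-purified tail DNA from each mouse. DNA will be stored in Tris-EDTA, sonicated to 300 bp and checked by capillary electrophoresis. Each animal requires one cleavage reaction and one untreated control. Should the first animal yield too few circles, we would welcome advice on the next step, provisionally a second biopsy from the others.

Review: The fallback feeds more material into an unchanged process. Where nearly all the input is lost along the way, that buys little, because the extra material suffers the same losses. Improving the fraction retained may buy much more.

In this preparation, a fragment escapes the exonucleases only if both ends carry adapters, so halving ligation efficiency quarters the survivors. Sonication may damage those ends, although that explanation is untested, and electrophoresis reports only length. Even at the nominal 1% recovery, doubling your DNA to 20 µg would give 200 ng of the 500 ng required. The mice would undergo another biopsy and you would still be short.

Poor yield is not an unavoidable price of CIRCLE-seq, and the first fallback should be enzymatic fragmentation. It can recover around 7%, though that figure has little replication behind it.

Please exchange the DNA into EDTA-free buffer, since your storage buffer inhibits the enzymes. Using KAPA HyperPlus or a similar kit, run a short time course on spare DNA from the same extraction method to reach 300 bp. Then take 3.5–4 µg through to purified circles and calculate recovery. At 5% or better, 10 µg covers both reactions. Reserve the second biopsy for a pilot that falls below that.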